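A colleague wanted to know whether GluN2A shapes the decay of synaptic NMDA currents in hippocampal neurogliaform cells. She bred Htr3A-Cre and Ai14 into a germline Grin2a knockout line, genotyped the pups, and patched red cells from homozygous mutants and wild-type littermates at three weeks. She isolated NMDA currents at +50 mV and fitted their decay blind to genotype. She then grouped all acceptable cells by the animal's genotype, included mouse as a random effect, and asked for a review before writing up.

First establish what removes the gene, because that decides whether an animal's genotype can stand for each of its cells. Here the deletion is inherited through the germline. Every cell in a homozygous mutant lacks functional Grin2a, and Cre only supplies the color.

The same driver needs more care when it has to perform the deletion. In Grin1 flox/flox mice, about half of the neurogliaform cells it labels keep NMDA/AMPA ratios within the control range. Pooling then dilutes the effect, and each cell must be classified by its currents. In her mice there is no Cre-dependent deletion for a cell to escape. Remaining NMDA current is expected, since receptors containing other GluN2 subunits can still form.

Her grouping is therefore correct. Splitting the mutants by ratio would create arbitrary subgroups and cost statistical power. She has sampled the same lineage at the same age, fitted blind, and accounted for cells sharing a mouse. She should report the difference in decay time with its confidence interval and write it up as planned.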